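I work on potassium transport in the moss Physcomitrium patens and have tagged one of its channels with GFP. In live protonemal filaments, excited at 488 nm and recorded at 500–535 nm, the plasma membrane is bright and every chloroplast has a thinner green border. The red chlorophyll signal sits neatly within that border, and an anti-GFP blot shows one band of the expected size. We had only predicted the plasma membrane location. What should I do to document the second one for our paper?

A quick claim of dual targeting could give your channel a location it does not have. At your settings, chloroplast autofluorescence can form a green border, despite chlorophyll's red emission peak. Your blot shows that the fusion is intact, but it cannot identify what emits at that border. Neither can sharper images or marker overlap.

1. Grow untagged moss alongside your line and image it with identical laser power, gain and display settings. Any borders there are background.
2. Make the decisive measurement, which is fluorescence lifetime imaging in the green channel. Compare the border with the labeled plasma membrane and the chloroplast interior. GFP typically has a lifetime of 2–3 ns and chloroplast background usually decays faster, but use your own reference values. If you lack the hardware, collect emission spectra and unmix them against GFP and untagged chloroplasts.
3. Scan excitation and emission wavelengths for the best ratio of GFP to background, then reimage. Try 482 nm excitation and 525–542 nm detection first, although the optimum may differ on your microscope.
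4. Confirm that the plasma membrane stays bright. If the border vanishes while that reference persists, or if it lacks GFP's lifetime, treat it as autofluorescence.
5. Only if the border proves to be GFP, use markers or immunogold labeling to separate the envelope from nearby membranes and cytosol. Envelope proteomics adds little, because plasma and vacuolar membranes can contaminate the fractions.

The evidence for this artifact is limited and qualitative, so let your untagged moss show you how strong it is. Meanwhile, report the plasma membrane location, call the border possible autofluorescence, and make no claim about potassium crossing the envelope. A negative result would not exclude trace amounts of the channel, and a positive one would not establish its function there.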